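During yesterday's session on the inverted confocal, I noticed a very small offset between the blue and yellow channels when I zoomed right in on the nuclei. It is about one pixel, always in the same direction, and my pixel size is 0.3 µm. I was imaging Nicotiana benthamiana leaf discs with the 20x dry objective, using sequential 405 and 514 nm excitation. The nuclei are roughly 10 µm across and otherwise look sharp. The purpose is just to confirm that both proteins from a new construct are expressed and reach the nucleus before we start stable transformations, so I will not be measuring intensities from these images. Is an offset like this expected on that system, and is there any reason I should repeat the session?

Yes, an offset like that is expected, and there's no reason to repeat the session. A constant shift of about 0.3 µm is common between 405 and 514 nm excitation. The 405 laser often enters through its own optical path, so its alignment differs slightly, and many objectives are less well colour-corrected in the violet. The consistent direction fits that explanation.

The shift is only about 3% of the width of a nucleus, and around or below the resolution of a 20x dry objective, so it can't affect your conclusion about where the proteins are. If both signals are clearly nuclear and above what you see in uninfiltrated leaf at the same settings, you have your answer.

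For a figure, you can leave it alone or translate one channel by a pixel in Fiji and mention that in the legend. If you later measure nuclear ratios, image multicolour beads once with the same objective to get the correction. For now, go ahead with the stable transformations.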